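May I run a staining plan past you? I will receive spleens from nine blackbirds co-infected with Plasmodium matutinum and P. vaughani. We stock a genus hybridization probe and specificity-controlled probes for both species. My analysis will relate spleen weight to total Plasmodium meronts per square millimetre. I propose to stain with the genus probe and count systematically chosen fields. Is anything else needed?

Your plan is suitable. Extra sections become necessary when someone wants to divide a mixed infection into species shares. In co-infected blackbirds, the two species probes can together label fewer meronts than the genus probe, for reasons still unsettled, so percentages based on their sum can mislead. That kind of project calls for comparing the sum with adjacent genus counts and, as a first response to a gap, giving ranges.

Your outcome is total Plasmodium meronts per unit area. A meront contributes equally whichever species it belongs to, and the genus probe counts it directly. No species sum enters your analysis, so there is nothing to reconcile.

Keep section thickness and staining conditions consistent, and include your normal positive and negative controls. Choose fields by the same rule in every spleen, preferably without knowing its weight. Divide each bird's meront count by the tissue area examined, and use that density in your analysis. Go ahead with the genus probe alone.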